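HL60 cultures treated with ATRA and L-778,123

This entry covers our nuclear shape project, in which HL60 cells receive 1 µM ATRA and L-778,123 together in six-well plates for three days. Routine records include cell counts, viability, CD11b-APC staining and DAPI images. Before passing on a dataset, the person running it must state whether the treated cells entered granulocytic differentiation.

1. Base the verdict on mRNA. Continuous L-778,123 keeps surface CD11b low and nuclei round even while differentiation proceeds, so agreement between them cannot establish a block. Counts also mislead, since the compound itself arrests growth.
2. Prepare untreated, compound-only, ATRA-plus-vehicle and ATRA-plus-compound wells to separate each agent's effects.
3. Quantify ITGAM, ITGB2 and JAML by RT-qPCR on Day 3. Check reference stability, because ribosomal transcripts decline during differentiation. Calculate ΔCt = Ct(target) − Ct(reference), subtract the untreated ΔCt to get ΔΔCt, and report 2^(−ΔΔCt).
4. Score the program as proceeding when induction resembles the ATRA control and clearly exceeds both other controls. A block requires failed induction in viable cells. No cutoff is validated, so judge partial effects against independent repeats.
5. Wash duplicate ATRA wells, with and without compound, at 24 hours. Our dose is below the 5 µM known to suffice as a pulse, so restore ATRA to both if the washed vehicle control fails to differentiate.
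6. Confirm surface markers and respiratory burst after washout, because transcripts cannot prove function. Log nuclear shape separately, as lobes should remain absent.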